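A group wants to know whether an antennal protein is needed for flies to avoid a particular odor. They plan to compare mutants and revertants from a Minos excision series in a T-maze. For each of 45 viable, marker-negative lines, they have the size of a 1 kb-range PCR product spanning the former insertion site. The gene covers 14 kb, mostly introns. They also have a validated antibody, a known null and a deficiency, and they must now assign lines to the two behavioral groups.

The natural first move is to label deletions as mutants and normal bands as revertants. Consider how those bands arise. Transposase cuts, the cell repairs the chromosome, and PCR reports the length of roughly one kilobase out of fourteen. Expression depends on sequences elsewhere too, so complete excision and intact exons can coexist with undetectable protein. Such a "revertant" would shrink or erase the behavioral difference. Only one characterized allele documents this, so check by staining every line first.

Image intensity is background plus nonspecific staining plus specific staining. Subtracting background from an unsaturated image gives S. Subtracting the null's S removes nonspecific staining, and dividing by the control's specific signal gives the fraction remaining:

R = (S_line − S_null)/(S_control − S_null).

Lines reproducibly below control variation are candidates, whatever their bands. Low protein could have a cause outside the gene, so require failure to complement the deficiency. The lesion could lie anywhere in the locus, so then sequence all of it, including introns, against the parental chromosome. Finally, test independent confirmed alleles against a revertant with normal protein and phenotype.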